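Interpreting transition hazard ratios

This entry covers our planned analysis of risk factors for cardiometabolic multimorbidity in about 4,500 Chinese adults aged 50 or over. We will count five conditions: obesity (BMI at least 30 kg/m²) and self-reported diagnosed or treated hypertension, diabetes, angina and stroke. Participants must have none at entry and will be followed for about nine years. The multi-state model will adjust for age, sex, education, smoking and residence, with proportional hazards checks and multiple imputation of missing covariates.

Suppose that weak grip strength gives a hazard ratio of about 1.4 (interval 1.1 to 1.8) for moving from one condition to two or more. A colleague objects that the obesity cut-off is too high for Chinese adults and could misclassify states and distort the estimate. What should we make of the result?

Let's start with who would move if we lowered the cut-off. Chinese adults develop metabolic risk at lower BMI, and the usual national obesity threshold is 28. The band from 28 to 30 probably holds roughly 5 to 10% of people this age. Some would be excluded at entry, while others would reach their first or second condition earlier. Our state counts and absolute transition rates would therefore change.

For the hazard ratio, however, we need those changes to differ by grip strength. Suppose, generously, that people in this band progress twice as fast, and make up 15% of the weak group but only 5% of the rest. We get a spurious ratio of 1.15 divided by 1.05, or about 1.1, well short of 1.4. Heavier people also tend to have greater absolute grip strength, so that imbalance is unlikely even in direction. Reclassifying obesity events could shift the estimate somewhat, but the four diagnosed conditions are counted as before, and we apply the same explicit definition to everyone.

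We can take the result as it stands: among people with one condition, weak grip is associated with about a 40% higher adjusted rate of progression to multimorbidity, with an interval of 10 to 80%. This is an association for the conditions as we defined them. We should state the threshold and rerun at BMI 28 as a sensitivity analysis, expecting different counts but a broadly similar hazard ratio.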